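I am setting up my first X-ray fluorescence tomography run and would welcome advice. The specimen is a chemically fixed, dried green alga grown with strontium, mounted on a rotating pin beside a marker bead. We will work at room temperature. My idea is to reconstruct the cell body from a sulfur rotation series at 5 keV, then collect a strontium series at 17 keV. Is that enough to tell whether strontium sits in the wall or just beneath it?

Collect the entire strontium series before starting sulfur. A dried, fixed cell may still shrink at 5 keV, and tomography exposes it again at every angle. If the wall retreats before you measure strontium, wall deposits can appear to lie beneath the surface you recorded earlier. Aligning on the bead corrects movement of the mount, but cannot restore the alga's shape.

Dose is a plausible, unproven cause. In thin specimens it scales as fluence × photon energy × mass energy-absorption coefficient, making it about an order of magnitude greater at your lower energy for equal fluence.

Not every laboratory sees shrinkage, so record the same 5 keV projection twice on a spare alga and compare widths. Tune focus and dwell on spares too.

Then photograph your real specimen, acquire the 17 keV series with full spectra, run sulfur as quickly as contrast permits, and photograph it again. Reconstruct zinc from the first series. Prefer that boundary if sulfur differs by more than roughly a beam width. If zinc already outlines the alga clearly, omit the second rotation.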